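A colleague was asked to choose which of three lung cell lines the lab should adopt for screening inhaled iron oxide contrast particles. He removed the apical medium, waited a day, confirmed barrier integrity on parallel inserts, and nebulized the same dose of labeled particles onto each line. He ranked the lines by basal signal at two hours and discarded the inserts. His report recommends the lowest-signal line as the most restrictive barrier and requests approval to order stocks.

The day between medium removal and dosing gave each line time to build its own surface liquid, and nobody measured it. His preferred line may simply be the wettest. Deeper liquid lowers particle concentration and extends the route to the cells, which could depress a two-hour reading.

The order should wait for a repeat. He needs about ten dedicated inserts per line, sampled without rinsing at dosing time. Their depth in µm is 10 × collected volume (µL) / area (cm²), with anything under about 10 µm reported as an upper bound. Adding the nebulized depth lets him compare concentrations in µg/mL, using 10 × dose (ng/cm²) / combined depth (µm).

He should use a dose within the range where the fraction crossing stays constant, wash the undersides, and switch plates promptly. At two and 24 hours, he should measure apical rinses, cells and basal medium individually.

If his candidate has the deepest layer, retains particles there and eventually draws level, the ranking is doubtful. Support for this mechanism is thin, so he should test the ranking at matched depths, with integrity reconfirmed.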